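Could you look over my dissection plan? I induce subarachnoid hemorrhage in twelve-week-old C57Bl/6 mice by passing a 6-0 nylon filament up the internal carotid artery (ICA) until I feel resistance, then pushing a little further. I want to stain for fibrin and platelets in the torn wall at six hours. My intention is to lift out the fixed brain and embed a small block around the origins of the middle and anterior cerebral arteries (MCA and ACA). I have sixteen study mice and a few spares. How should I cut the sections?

Change the block before you think about sections, because it needs to start at the carotid canal. In C57Bl/6 mice, the ICA turns sharply just inside the skull, and a stiff filament probably carries straight on through the wall. Most tears appear to lie in this proximal stretch, so your planned block could miss the great majority.

Use your spares to find out where your filament goes.

1. Immediately after euthanasia, insert your usual 6-0 nylon and advance about 2 mm past resistance. That sensation can come from the bend, or never come at all, so it does not tell you that you have reached the bifurcation. Leave the filament there to mark a hole you would otherwise struggle to see.
2. Cut the skull laterally from the foramen magnum, take off the calvarium, and press gently on the cerebellum to ease the brain off the skull base.
3. Follow the nylon from the canal and note where it leaves the artery. Snip it before taking out the brain.

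Then collect the whole intracranial ICA from every study mouse, since the site differs between individuals.

4. With the artery in view, sever it flush with the canal's inner opening. Simply lifting out the brain could leave the tear behind.
5. Make your far cuts beyond the bifurcation, retaining an MCA stump and the proximal ACA for the occasional distal tear.
6. Section from the canal end, looking for a breach with intact vessel on either side.
7. If you find none, or it runs into the cut edge, inspect the stump in the skull base. If that keeps happening, consider decalcifying artery and bone together.

The evidence for this location is limited, and the cutting landmarks have not been validated histologically. Let your pilot guide you, and repeat it if you change strain or filament.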